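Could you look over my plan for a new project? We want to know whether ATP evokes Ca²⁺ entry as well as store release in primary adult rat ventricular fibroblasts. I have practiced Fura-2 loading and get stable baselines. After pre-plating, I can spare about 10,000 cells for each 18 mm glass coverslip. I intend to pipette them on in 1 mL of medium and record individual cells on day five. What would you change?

The Ca²⁺ signals of cultured cardiac fibroblasts can depend on how closely the cells grew together. Sparse adult mouse cells on glass become myofibroblast-like within about five days, with weaker angiotensin II-evoked release and sometimes no measurable entry. Your plan gives at most 40 cells/mm², so a negative result could reflect the plating.

Aim above about 300 cells/mm². Resuspend at 1,000 cells/µL and put 10 µL in the middle of each dry coverslip. Keep the drop within 6 mm across, which gives at least 350 cells/mm² if all attach. Leave it in a humidified incubator for one to two hours without letting it dry, then gently add 1–2 mL of medium. Swap serum for 0.01% bovine serum albumin at least 24 hours before recording, and measure small regions inside cells away from the rim.

That target rests on limited mouse work with angiotensin II, so verify it for rats and ATP. Plate several densities, count nuclei, stain for the myofibroblast marker α-smooth muscle actin, and compare release and entry.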